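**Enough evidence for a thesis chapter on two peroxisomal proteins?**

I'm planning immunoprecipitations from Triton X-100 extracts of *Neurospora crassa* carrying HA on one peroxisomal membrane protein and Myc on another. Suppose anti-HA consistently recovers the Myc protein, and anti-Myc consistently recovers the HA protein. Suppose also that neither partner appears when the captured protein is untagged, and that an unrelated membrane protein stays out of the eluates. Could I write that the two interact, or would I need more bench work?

**Best answer**

You could write that with the blots you describe.

Pull-downs become awkward to interpret when one protein recovers its partner and the reverse experiment comes up empty. This is common among true subunits of the endoplasmic reticulum membrane protein complex in insect-stage *Trypanosoma brucei*, where insisting on two successes throws out real members. Experience varies from lab to lab, so people should look at both directions in their own material. Someone with a lopsided result would need a native gel, which keeps complexes assembled, to see whether the proteins travel together.

Your design already looks at both directions, and in your scenario each succeeds. Whatever makes a reverse pull-down fail elsewhere has not stopped yours. The untagged controls show that the partner isn't simply binding the beads or antibody, and the unrelated protein argues against general carryover of membrane.

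Put the inputs, both eluates and the controls in one figure, state that the proteins interact in detergent extracts, and finish the chapter.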